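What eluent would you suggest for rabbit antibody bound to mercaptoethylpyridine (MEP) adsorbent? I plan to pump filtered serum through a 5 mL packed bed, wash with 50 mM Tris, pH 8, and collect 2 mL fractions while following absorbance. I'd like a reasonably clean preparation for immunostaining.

With any adsorbent, I ask whether a lot of solid must give up its load to one unchanging portion of liquid, because rebinding, and probably inadequate buffering, can then limit recovery. In MEP suspensions near 20 mg/mL, 50 mM acetate at pH 4 can release under a fifth. Lower pH may not help, while 0.5 M can release about three quarters, less cleanly. Labs differ on this, so check it if you ever work in batch.

Your pump, though, continually supplies new buffer and sweeps released antibody out of the bed, so that limitation doesn't arise. Use the ordinary column eluent, 50 mM sodium acetate at pH 4. Keep it flowing until the absorbance peak returns to baseline, then pool and neutralise the antibody fractions.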